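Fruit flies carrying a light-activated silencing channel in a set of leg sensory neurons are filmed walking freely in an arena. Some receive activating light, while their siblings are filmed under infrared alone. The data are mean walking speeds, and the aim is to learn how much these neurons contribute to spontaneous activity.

Let normal speed be B and the neurons' contribution be C. Suppose expression alone removes a fraction f of that contribution. Unlit carriers walk at B − fC, and fully silenced carriers at B − C + L, where L is light's own effect. Lit minus unlit is therefore L − (1 − f)C. As f approaches one, C vanishes from the comparison.

So first subtract unlit noncarrier speed from unlit carrier speed, using matched, undisturbed flies. A deficit makes a null inconclusive. Obtain L from lit minus unlit noncarriers.

Evidence for such impairment comes from worm miniSOG and is mixed, so measure it in your flies.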